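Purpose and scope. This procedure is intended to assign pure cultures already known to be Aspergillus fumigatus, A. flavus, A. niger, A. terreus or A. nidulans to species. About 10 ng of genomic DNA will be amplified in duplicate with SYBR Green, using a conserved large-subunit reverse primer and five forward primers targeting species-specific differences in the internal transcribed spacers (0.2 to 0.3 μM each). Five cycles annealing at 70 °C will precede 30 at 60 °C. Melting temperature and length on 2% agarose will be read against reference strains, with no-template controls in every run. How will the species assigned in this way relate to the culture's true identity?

I'll start with what could make one species look like another. The reverse primer binds all five, so discrimination rests on the forward primers. Mispriming would have to yield a substantial product resembling the wrong reference. These five species have well-separated spacer sequences, and the initial 70 °C cycles favour the matched primer. With 10 ng of pure DNA and a multicopy target, the correct product should dominate even after annealing drops to 60 °C.

Next I wonder about SYBR Green, which also reports primer dimers and might give similar melting peaks for two GC-rich products. A wrong call would need both melting temperature and gel length to mislead, however, and the reference strains and no-template controls would expose such overlap or dimers.

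Close relatives, such as A. oryzae beside A. flavus, can share essentially the same spacers. That would matter for unknown isolates, but these cultures are already known to belong to one of the five named species.

I therefore expect the assigned species to match the true identity. Each culture should give one dominant product whose length and melting temperature agree with its own reference strain, and the procedure is sound for its stated scope.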